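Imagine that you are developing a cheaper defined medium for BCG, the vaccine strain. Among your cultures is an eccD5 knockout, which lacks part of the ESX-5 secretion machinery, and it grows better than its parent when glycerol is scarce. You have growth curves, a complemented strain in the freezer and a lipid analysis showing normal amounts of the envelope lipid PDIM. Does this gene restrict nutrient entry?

A quick yes could credit the gene with the work of another mutation. ESX-5 is normally essential, and leaky cells tolerate its loss, so making knockouts enriches for damaged envelopes. Some of those still contain PDIM.

So thaw that complemented strain, and plate it beside the knockout and their exact parent in soft agar lawns, at least in triplicate. Add discs of ampicillin with clavulanic acid, which must cross the outer membrane to work. The M. marinum amounts are 200 µg and 25 µg respectively, so check that they separate your parent from a known leaky strain. Compare the cleared areas, π × (diameter/2)², against replicate scatter.

Now suppose the knockout is hypersensitive and stays so with the gene restored. Provided PE_PGRS secretion has returned, showing that complementation worked, you probably have a background defect. Only what complementation reverses belongs to eccD5, and only in that background.

Evidence for leakiness despite normal PDIM is thin, and extending it to BCG is an inference. Check doubtful plates by measuring ethidium bromide uptake.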